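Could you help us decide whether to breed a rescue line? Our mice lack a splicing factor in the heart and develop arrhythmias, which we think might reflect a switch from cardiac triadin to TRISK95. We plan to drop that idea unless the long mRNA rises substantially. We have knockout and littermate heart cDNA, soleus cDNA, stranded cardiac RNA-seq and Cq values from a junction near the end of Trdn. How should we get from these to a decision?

Remeasure before deciding, because your assay could make a strong switch look weak. Within Trdn lies the Trdn-as promoter, which in heart also makes a non-coding sense RNA. Its unannotated first exon splices onto the distal exons you measured. Its contribution is unquantified, but could be most of your littermate signal.

First, locate that promoter and look in your RNA-seq for sense coverage resuming beside it, with a new exon joining Trdn. Regard every later exon as shared.

Next comes the essential change: anchor the forward primer upstream of the promoter. Use the last sequence common to cardiac and skeletal isoforms, near exon 8, and amplify across the splice into skeletal exons around 9–10. Leave out the cardiac-only end.

For old and new assays, compute Q = E^(soleus Cq − heart Cq), with E the per-cycle amplification factor. Distal Q greatly exceeding upstream Q points to internal initiation. Normalise upstream Q to stable reference genes, then compare genotypes.

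If it rises substantially, confirm TRISK95 by protein size or long reads before breeding, since TRISK51 can also contribute.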